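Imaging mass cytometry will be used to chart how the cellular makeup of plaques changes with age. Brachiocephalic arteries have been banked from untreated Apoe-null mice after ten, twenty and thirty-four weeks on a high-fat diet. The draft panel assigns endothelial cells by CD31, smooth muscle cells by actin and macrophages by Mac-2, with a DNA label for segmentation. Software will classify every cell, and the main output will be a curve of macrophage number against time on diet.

A curve drawn from this panel could show a false late decline, because Mac-2 labels a dwindling share of macrophages as plaques mature and may eventually miss most of them. We will therefore add CD68 and plot CD68-positive cells as the total, imaging complete plaques in three to five sections per mouse. A second curve will show phenotype, calculated per animal as cells bearing both markers divided by all cells bearing CD68. Existing estimates of this fraction are rough, so we will measure it at every time point.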